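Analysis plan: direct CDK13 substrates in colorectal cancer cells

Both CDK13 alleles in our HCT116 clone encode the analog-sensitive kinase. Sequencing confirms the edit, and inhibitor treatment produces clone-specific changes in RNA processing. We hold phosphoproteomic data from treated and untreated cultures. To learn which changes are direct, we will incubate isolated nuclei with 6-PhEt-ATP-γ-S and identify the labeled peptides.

Mapping will use the clone with additional tagged CDK13-AS expressed in it. Its drug response does not establish that it transfers enough label, and weak labeling could hide most substrates. Before proceeding, we will require higher CDK13 on an immunoblot and cyclin K in the tag immunoprecipitate.

Three replicates of about 1 mg of nuclear protein will be labeled with 100 µM analog for two hours at 30°C, without competing ATP or GTP. Negative controls will be parental nuclei given analog and overexpressing nuclei given ordinary ATP.

Support for adding kinase is limited, so we will first blot aliquots alkylated with p-nitrobenzyl mesylate for thiophosphate ester, alongside the unsupplemented clone. That clone will suffice if it shows strong specific signal and yields known substrates.

Accepted sites must occur in all three replicates and no control. To screen for overexpression artifacts, we will consult our inhibitor data and add combined CDK12/13 inhibition, since CDK12 may compensate. Leading candidates will be tested with purified kinase. Undetected proteins will not be classed as nonsubstrates.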